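Washing fixed brain with detergent is meant to reveal how much MRI contrast comes from lipids. Nearly all grey–white contrast disappears, but the tissue also swells and can lose iron, so lipids probably receive too much credit.

Deleting the residue after a protein tail's phosphoserine is meant to test its grip on the partner 14-3-3. Binding can seem abolished in cells, although affinity falls only moderately, because the necessary phosphorylation suffers too. Each treatment delivers two injuries under one name.

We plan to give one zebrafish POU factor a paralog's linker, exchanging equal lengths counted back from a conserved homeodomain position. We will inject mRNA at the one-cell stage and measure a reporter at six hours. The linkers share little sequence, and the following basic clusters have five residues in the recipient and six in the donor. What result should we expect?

The cut touches a second functional element, so the readout may combine two defects. The linker is the intended target, like the lipid, while the cluster changes unnoticed, like the tissue's volume: counting imports the donor's first basic residue. Suspect a weaker signal than the linker alone would give. One such arginine apparently eliminates a mouse Oct4 chimera's remaining reprogramming activity, though that cannot predict the size in fish. Redraw the junction first.

1. Align the clusters as whole units, placing a gap inside the shorter.
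2. Join the donor's linker, ending before its cluster, to the recipient's complete cluster. Accept any length change.
3. Compare versions with and without the extra residue against wild type at matched expression.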